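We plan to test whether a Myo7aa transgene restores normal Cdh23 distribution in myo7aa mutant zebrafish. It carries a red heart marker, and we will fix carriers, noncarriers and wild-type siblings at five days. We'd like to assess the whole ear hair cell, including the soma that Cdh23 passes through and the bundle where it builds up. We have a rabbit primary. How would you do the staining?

A rescue test needs a readout that separates healthy from defective, and yours spans a rich compartment and a poor one. Detection chosen for the rich one can leave the poor one invisible in everybody. Meanwhile, a faulty supply line may still stock its destination. In your fish, all three groups could have labelled bundles and empty somata, so a transgene that did nothing would appear to give a wild-type pattern.

The clear Cdh23 defect in these mutants is depletion of the somatic pool, which a fluorophore-conjugated secondary can fail to show even in wild type. I would therefore amplify. Following the primary, wash, postfix and reblock, then incubate overnight at 4°C in biotinylated anti-rabbit at 1:250. Premix avidin and biotinylated peroxidase, each at 1:100 in azide-free block, for 20 minutes, and put this on the washed larvae for 25 minutes. Wash again and develop in fluorescent tyramide at 1:50, starting with 20 minutes.

Run no-primary and Cdh23-deficient controls, and assess bundles in separate larvae with a conjugated secondary. Develop all three groups identically, and judge rescue only in runs where wild-type somata are plainly brighter than those of mutant noncarriers.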